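Injecting B16F10 melanoma cells into mice is meant to produce predictable tumours. Cultures that have become crowded turn black and give smaller or fewer tumours, probably because the cells have matured and slowed down. A viability stain does not reveal the change.

Proliferation assays on purified rat insulin-producing cells have a comparable weakness. After about six days without serum, the cells can be alive yet no longer divide when given glucocorticoids, for reasons unknown. Both methods depend on a readiness that is gained or lost before the test, and that survival does not guarantee.

Apply this when preparing sequencing material.

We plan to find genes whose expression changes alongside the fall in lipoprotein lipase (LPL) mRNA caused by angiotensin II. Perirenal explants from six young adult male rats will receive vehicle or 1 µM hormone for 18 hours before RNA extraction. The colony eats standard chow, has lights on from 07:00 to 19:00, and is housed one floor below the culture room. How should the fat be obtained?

Everything specified about the treatment starts after the material has already acquired a history. Such histories can govern a response long after conditions are made uniform. The donor's day takes the place of crowding or culture age, and healthy explants could yield excellent RNA without the response we want to study. We would then pay to sequence the wrong comparison.

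Unlike those cultures, this tissue does not benefit from the earliest start. Even in fed rats, LPL suppression is undetectable after collection at lights-on or mid-dark. It appears after collection six or twelve hours past lights-on, probably through more abundant phospholipase C β4.

1. Leave chow and water available overnight and during transfer.
2. Start euthanasia at 13:00. Do not substitute mid-morning, which is untested.
3. Dissect promptly, record the time, and split each rat's fat between treatments.
4. Confirm the fall in LPL by qPCR before submitting the RNA.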